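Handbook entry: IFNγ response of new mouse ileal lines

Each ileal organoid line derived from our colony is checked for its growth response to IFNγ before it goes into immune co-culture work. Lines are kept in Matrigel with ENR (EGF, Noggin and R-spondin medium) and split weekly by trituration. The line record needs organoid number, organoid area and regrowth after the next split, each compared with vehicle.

Never put IFNγ in the first feed for this assay. Even 0.25 ng/mL reduces establishment of freshly broken fragments, although they tolerate it after 90 minutes of recovery. Vehicle wells lack this interaction between injury and cytokine, so normalizing to them leaves the error in place.

1. Pool the fragments, note the time of trituration, and seed about 100 per 30 µL dome. Pooling gives all wells comparable starting material.
2. When the domes have set, add 500 µL of cytokine-free ENR per well.
3. **Leave every well for the same recovery period, at least 90 minutes and normally 24 hours.** This step matters most, because skipping it can make a tolerant line look sensitive.
4. Count established organoids, so that you have a baseline for any later loss.
5. Change to ENR with 0.25 ng/mL IFNγ or vehicle. Replace it two days later to maintain the supply.
6. After four days of exposure, go back to plain ENR. IFNγ stimulates proliferation at first, but five days can deplete Lgr5-positive stem cells. Four days is a practical choice that has not been proven harmless.
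7. Record number and area on day 6. Keep them separate, since number mainly reports establishment and survival, while area reports growth.
8. Split all wells at the same ratio on day 7 and count three days later. Enter relative growth as treated count divided by vehicle count.

The recovery time rests on limited evidence, so include immediately dosed IFNγ and vehicle wells in each line's first run. Calculate establishment as viable organoids divided by fragments seeded. A deficit found only with immediate dosing is injury-dependent toxicity. If rested wells also lose organoids, extend the rest or reduce the dose. Unchanged counts in complete ENR are a reasonable result and do not mean that the assay failed.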